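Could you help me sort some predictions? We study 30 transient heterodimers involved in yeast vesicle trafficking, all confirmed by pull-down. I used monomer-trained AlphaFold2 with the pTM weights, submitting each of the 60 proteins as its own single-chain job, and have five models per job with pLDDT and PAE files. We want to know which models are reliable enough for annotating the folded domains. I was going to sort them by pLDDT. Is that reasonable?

When monomer-trained AlphaFold2 docks two chains wrongly, each chain is usually still well folded, so high pLDDT can accompany a false pose. For such two-chain models, interface energy after constrained Rosetta relaxation tends to identify correct docking better than confidence does. Your jobs, however, each contained one chain. There is no docking pose to judge and no cross-interface energy to calculate. You are asking about local fold accuracy, which is what pLDDT estimates, so go ahead as you intended.

1. Rank each protein's five models by mean pLDDT, and take the highest as your working model.
2. Plot pLDDT along the chain. Values above 90 indicate very high confidence, and 70 to 90 usually means a sound backbone. Treat 50 to 70 cautiously, and do not interpret coordinates below 50, where the protein may be disordered.
3. Look at that plot before rejecting a protein for its low mean. Long flexible tails can pull down the average of a model with an excellent domain.
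4. Use the PAE matrix to set domain boundaries. Blocks of low error mark units that are confidently placed together. High error between blocks means their relative position is uncertain, however good their pLDDT.
5. Superpose the five models one domain at a time, and compare them with solved homologues where available. Note any regions that disagree.
6. Annotate the confident domains, recording the residue range and mean pLDDT of each. Leave uncertain segments unassigned, since some may fold only on binding.

If you later predict both partners together with these weights and unpaired alignments, that will be the time to add energy scoring. Labs have had mixed results with it, so you would first check it on similar complexes of known structure. For the present annotation, the files you already have are enough.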